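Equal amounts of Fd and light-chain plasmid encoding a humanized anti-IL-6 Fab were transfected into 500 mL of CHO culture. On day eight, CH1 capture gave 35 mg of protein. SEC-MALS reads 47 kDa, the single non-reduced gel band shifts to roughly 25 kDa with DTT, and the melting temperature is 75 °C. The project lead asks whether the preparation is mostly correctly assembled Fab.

Measure the non-reduced intact mass by LC-MS before answering. The need follows from how the protein forms.

Let H and L be the Fd and light-chain masses, including modifications. If BiP retained every Fd lacking a light chain, all secreted CH1 would belong to Fab. Yet some humanized Fd chains evade retention as disulfide-bonded homodimers, even during co-transfection. With n disulfides in a given species, the candidate masses in daltons are H + L − 2n, 2H − 2n and, for light-chain dimer, 2L − 2n.

Because H and L are similar, the first two look alike by SEC-MALS and electrophoresis. Both also bind CH1 resin and can melt in the mid-seventies. Their exact masses, however, differ by about H − L, which LC-MS can resolve.

If just those two species appear, let their molar amounts be F for Fab and D for homodimer. Reduction releases F + 2D heavy chains and F light chains. Measure that calibrated molar ratio, R = (F + 2D)/F, and rearrange to D/(F + D) = (R − 1)/(R + 1). Fab is the majority only when R is below 3.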